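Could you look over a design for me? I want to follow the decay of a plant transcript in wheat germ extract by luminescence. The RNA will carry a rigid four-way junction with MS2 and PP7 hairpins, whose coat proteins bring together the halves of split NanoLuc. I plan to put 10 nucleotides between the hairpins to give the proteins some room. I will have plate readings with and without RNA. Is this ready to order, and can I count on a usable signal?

Order the 69-nucleotide M-3-P tag instead: MS2, a 3-nucleotide spacer, then PP7 in the rigid junction. Put SmBiT on the MS2 coat protein and LgBiT on the PP7 coat protein. Keep that hairpin order, since reversing it abolishes signal.

Extra room can cost you all your light. In this scaffold in lysate, 3 nucleotides is bright, 11 is dark and 21 recovers partly, so distance cannot vouch for 10. Helical twist probably turns the halves apart at 11, although misfolding could also explain it.

Is M-3-P certain to work? No. It works in lysate and mammalian cells, which makes it the best starting point, but confirm it in your wheat germ extract against no-RNA and binding-defective controls. Titrate the RNA first, because too much lowers signal.

If you still want 10 nucleotides, compare it with 3, 5, 7, 11 and 21 at equal RNA amounts below that excess, adding a flexible tag to the controls. Keep 10 only if it comes close to the brightest and stands well clear of the negatives. Otherwise, run your decay experiment with the brightest tag.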